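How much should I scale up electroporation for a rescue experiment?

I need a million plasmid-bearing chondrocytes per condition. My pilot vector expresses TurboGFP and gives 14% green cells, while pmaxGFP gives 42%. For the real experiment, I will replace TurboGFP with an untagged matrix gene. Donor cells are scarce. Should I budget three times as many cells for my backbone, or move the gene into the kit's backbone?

Those percentages arise when cells take up DNA, express it and become bright enough to cross your gate. Dim expressers get counted as negative. TurboGFP tends to give lower brightness and fewer positives than its aggregating relative in pmaxGFP, so your threefold budget may partly reflect a protein absent from your final construct.

First put your exact TurboGFP insert into the kit backbone, preserving its translation start context and transcript position. Electroporate chondrocytes with equimolar amounts of your vector (A), this new plasmid (B) and pmaxGFP (C), gating on a nonfluorescent plasmid. Repeat on separate days and calculate each day's ratios for percentage and intensity.

Choose the backbone using A/B. B/C measures the reporter's contribution, which you must determine yourself because the evidence is too thin for a standard correction. If A equals B, switching offers no demonstrated saving. If A is lower, test the promoter and intron. Before budgeting for poorer delivery, compare uptake by plasmid qPCR on isolated nuclei, remembering that green counts can underestimate plasmid-bearing cells.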